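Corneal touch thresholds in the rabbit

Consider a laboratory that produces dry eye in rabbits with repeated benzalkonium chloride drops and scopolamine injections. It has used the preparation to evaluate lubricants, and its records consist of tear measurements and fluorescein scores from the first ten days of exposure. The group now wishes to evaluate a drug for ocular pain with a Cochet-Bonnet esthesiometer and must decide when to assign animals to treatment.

Dryness and staining do not establish that a cornea is hypersensitive. In guinea pigs receiving 0.2% benzalkonium chloride plus scopolamine, the cornea barely responds to touch around day 10, probably because of acute injury. By day 21, under the same dosing, edema and ulcers have mostly subsided and sensitivity is above normal. An early baseline can thus capture the reverse of the intended condition, and the later transition becomes entangled with any drug effect.

That timetable has a narrow evidence base, and the day of reversal is unknown. Rabbits may differ, so their course must be mapped first.

1. Plan a pilot lasting at least three weeks, with saline controls and doses approved for rabbits. Establish veterinary monitoring and humane endpoints, because individual ulcers can worsen.
2. Examine every animal before induction and at regular intervals afterward, such as twice weekly.
3. At each visit, count spontaneous blinks and measure eyelid opening before touching the eye.
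4. Apply the filament at 60 mm, then reduce it by 5 mm at a time. Record the first length that evokes blinking on two of three touches. A longer length indicates greater sensitivity.
5. Record edema, ulcers and staining at the slit lamp, and measure tear production. Treat the animal as the unit of analysis.
6. If numbness appears, maintain induction as welfare permits. It is too soon either to randomize or to conclude that sensation is permanently lost.
7. Set the main study's baseline for when acute injury has largely resolved, dry eye signs persist, and sensitivity exceeds that of controls. If this never occurs, the preparation has not been validated for testing relief of hypersensitivity.
8. Continue both inducing agents during treatment, and confirm that a concurrent vehicle group remains hypersensitive.

Since damage also dulls the cornea, a return toward normal thresholds counts as analgesia only when the surface has not worsened.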